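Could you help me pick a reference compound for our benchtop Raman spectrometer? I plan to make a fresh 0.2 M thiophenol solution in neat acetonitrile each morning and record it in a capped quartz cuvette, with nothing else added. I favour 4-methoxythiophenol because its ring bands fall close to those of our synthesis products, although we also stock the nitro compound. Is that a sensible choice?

Your cuvette holds only a solute and a solvent, so spectrum and solubility are the right grounds for choosing. The para group needs extra thought when a thiophenol is used to coat suspended gold. On 60 nm citrate particles in dilute borate, micromolar methoxy, hydroxy or amino thiophenol causes aggregation, which is why people making those tags start from electron-withdrawing groups such as nitro. You have no colloid to lose, and that preference has no bearing on your reference.

Record neat acetonitrile first so that you know where its bands lie. Make up the solution in a fume hood, confirm that it is clear, and record it with the same settings. Choose a strong ring band that stands apart from the solvent bands and lies near the region you care about. Log its position and height each morning, keeping the laser power, acquisition time and cuvette position fixed.

Since it dissolves well and has bands where you need them, use 4-methoxythiophenol.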